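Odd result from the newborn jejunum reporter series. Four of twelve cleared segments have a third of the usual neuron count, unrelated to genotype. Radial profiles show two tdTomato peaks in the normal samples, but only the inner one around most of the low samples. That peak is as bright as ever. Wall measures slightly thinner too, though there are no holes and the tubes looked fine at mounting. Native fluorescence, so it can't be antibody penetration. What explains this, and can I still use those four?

Those four have most likely lost their outer muscle, with the myenteric plexus attached. The two peaks are the myenteric plexus outside and the submucosal plexus inside, so a missing outer peak, an unchanged inner one and a thinner wall all fit. Myenteric neurons are the majority, which explains the size of the drop. In newborns the muscle peels easily when the mesentery is pulled, leaving a convincing tube with no holes.

I'd check in this order:

1. Build and rotate 3D surfaces of all twelve, since smaller peeled patches barely show in micrographs and the normal samples may have some too. Reslice the stacks where the outer peak ends. An abrupt step in the wall, with normal ganglia ending at the same edge, is strong evidence of peeling.
2. See whether the four share a dissector, a day or a handling step, such as pulling the gut straight or removing it from agarose.
3. If it remains unclear, section one low and one normal sample and stain for smooth muscle actin and HuC/D. Missing muscle confirms damage. Only if both muscle layers are intact would I pursue patchy recombination (Hu-positive neurons without tdTomato) or true neuron loss.

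You can't use the four for total or myenteric counts, and scaling them up would be guesswork. Density can be measured where both plexuses are complete, but your surviving patches are probably too small and unrepresentative to substitute. You can use the four for submucosal counts if that layer is continuous and you measure it separately in all twelve. Align the profiles to the crypt or villus base, since the outer surface is no longer comparable, and check that the conclusion holds without those four. Apply one exclusion rule based on wall integrity, blind to genotype, and report it.

If you kept adjacent jejunum from those pups, inspect it and clear it as a replacement. In future, cut the mesentery with fine scissors, leave a narrow fringe, and handle segments only by their ends, ideally uncoiling them without any tension. A quick look under a fluorescence stereoscope before clearing can reveal bare patches while you can still choose another piece, but check the 3D surface before counting too.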